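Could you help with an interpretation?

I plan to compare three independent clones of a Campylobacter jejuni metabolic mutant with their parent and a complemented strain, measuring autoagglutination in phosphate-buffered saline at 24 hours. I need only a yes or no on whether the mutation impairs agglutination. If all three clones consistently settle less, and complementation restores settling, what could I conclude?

Reply: You are scoring a possibly partial defect by its final outcome, and outcomes that need little activity tend to understate losses. That is probably why saline can hide a flagellar defect that appears at 24 hours in Mueller-Hinton broth with 0.002% Tween-20.

Your gap might be narrowed in this way too. However, masking makes different strains look alike, so it would undermine a negative result or an estimate of severity. It cannot create the deficit you describe.

You could conclude that the mutation impairs autoagglutination under your conditions. Keep the saline, and report percent autoagglutination for each clone beside the parent and complemented strain.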